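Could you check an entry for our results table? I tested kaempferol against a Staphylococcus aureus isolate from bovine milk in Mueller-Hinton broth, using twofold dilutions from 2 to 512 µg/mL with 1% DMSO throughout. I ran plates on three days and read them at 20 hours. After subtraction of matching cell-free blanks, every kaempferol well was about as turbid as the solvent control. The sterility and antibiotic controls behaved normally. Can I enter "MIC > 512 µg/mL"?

Yes, that entry is right.

A "greater than" value can mislead when it rests on only one or two high concentrations. Some flavonols, including kaempferol, can inhibit S. aureus within a narrow window, with growth returning at two to four times the MIC. A test placed above that window misses the activity. You, however, covered 2 to 512 µg/mL in twofold steps and found growth in every well. That spacing would have exposed a window just one or two dilutions wide, so the ordinary reading applies.

Finish the analysis with the data you have.

1. Calculate percent inhibition for each concentration as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Your cell-free blanks account for the compound's color and help correct for precipitate.
2. Tabulate the values by concentration and day, without averaging across doses. From your description, they should all lie near zero, well short of a lenient follow-up cutoff such as 50%.
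3. Record that the solvent control grew, the sterility wells stayed clear, and the antibiotic control performed as expected.
4. Enter "MIC > 512 µg/mL." In a footnote, give the dilution range and spacing, the medium, the DMSO concentration, the 20-hour reading time, and the number of runs.
5. Classify kaempferol as inactive against this isolate over that range under those conditions, and move on. You have no reversal to confirm, and hourly growth curves are unnecessary for this endpoint claim.

Keep the conclusion specific to what you tested. Laboratories get mixed results with kaempferol, and finding no measurable MIC is not unusual. If you later add another isolate or another flavonol, check it with its own complete series, just as you did here.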